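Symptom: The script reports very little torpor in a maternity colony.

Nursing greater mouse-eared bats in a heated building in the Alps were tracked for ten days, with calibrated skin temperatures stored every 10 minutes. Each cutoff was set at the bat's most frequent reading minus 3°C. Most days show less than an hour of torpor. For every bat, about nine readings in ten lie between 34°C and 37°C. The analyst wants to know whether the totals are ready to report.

Background: A torpor cutoff works only if its reference temperature comes from a warm animal. Where bats remain cold for days, the most frequent reading can fall inside torpor, and even departure readings can be low. Small totals may then be an artifact. Such records call for trying the 80th percentile minus 3°C, with a check that the percentile is itself warm.

Diagnosis: That cause is absent. With nine tenths of each record at 34–37°C, the mode represents normal warm skin, and the cutoffs lie at 31–34°C. The totals are small because these mothers seldom cool down.

Action: Keep the modal cutoffs. Count bouts of at least two consecutive readings below the line, and add their minutes from the final homecoming to the next emergence. Use midnight boundaries for bats that remain indoors overnight, and reject days with over 60 minutes unrecorded. Report the totals alongside daily minimum temperatures, stating the chosen margin and that torpor was inferred from skin temperature without metabolic confirmation.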